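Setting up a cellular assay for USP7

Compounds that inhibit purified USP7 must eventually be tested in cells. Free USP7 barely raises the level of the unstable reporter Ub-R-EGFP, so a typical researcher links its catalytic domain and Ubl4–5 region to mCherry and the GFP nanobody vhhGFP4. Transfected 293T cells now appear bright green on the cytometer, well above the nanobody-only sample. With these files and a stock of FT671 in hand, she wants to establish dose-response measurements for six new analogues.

The nanobody should be weakened before any analogue is tested. Unmodified vhhGFP4 binds so tightly that even catalytically dead USP7 rescues the reporter almost fully. Inhibition therefore changes little, and the nanobody-only sample understates the background.

Introduce R35Q at the arginine immediately preceding the conserved framework 2 tryptophan. Expect to lose most of the background but only about half of the active enzyme's rescue. E103Q is an alternative, but combining the two defeats recruitment.

Test each variant with active, dead and no enzyme. Group cells into logarithmic mCherry bins, fit mean EGFP against mean mCherry with a four-parameter logistic, and find the mCherry level, M, at which EGFP crosses a threshold set from untransfected cells. Relative activity equals M(reference)/M(test).

Choose the variant that stays bright while best separating active from dead enzyme, and verify that FT671 dims it. Then dose stable pools for 16–24 hours, fit EGFP relative to untreated cells, and counterscreen against tethered USP28. Experience is limited to truncated enzymes in 293T cells, so repeat the controls for other constructs.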